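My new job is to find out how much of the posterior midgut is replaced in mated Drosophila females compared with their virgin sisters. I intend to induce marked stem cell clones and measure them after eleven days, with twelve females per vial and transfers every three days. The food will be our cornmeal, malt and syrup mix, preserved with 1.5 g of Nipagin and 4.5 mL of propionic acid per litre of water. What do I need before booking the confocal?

I need to inspect the food in both groups every day, starting with several pilot vials kept exactly as planned for all eleven days. Preservatives are no guarantee of a clean surface: with this mix, one facility's vials of virgin females develop a mucous film again and again. I suspect such film speeds renewal, which would enlarge my control clones and make mating look less important. Images alone would not reveal the reason.

A clean pilot means that I keep the recipe. Otherwise I will set up four conditions, with virgins and mated females each on usual food and on food with 3 g of Nipagin per litre of water, all with equal solvent. Flies can be kept on that amount, but I cannot assume it helps. I will score film and clone size per vial, follow survival and egg laying, and see whether clones in clean mated vials differ between foods.

Persistent film or side effects will send me to fresh standard vials every day or two, followed by another check. If film recedes and virgin clones shrink without side effects, both groups get the new food.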